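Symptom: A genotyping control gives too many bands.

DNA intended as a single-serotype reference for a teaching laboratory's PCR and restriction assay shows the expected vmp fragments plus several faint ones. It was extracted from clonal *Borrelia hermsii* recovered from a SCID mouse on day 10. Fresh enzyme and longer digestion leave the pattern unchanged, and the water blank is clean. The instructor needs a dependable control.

The likely cause is a mixture of founder and switched cells. This is the expected outcome by day 10, because vmp gene conversion needs no antibody pressure. Run the original clone's digest alongside and add up the fragment sizes. A total exceeding the amplicon length points to multiple templates, as do overlapping sequencing peaks. Replace the control with verified inoculum DNA or DNA from an earlier bleed. Day 3 may be early enough, but that rests on limited evidence from mice with intact immunity, so type the replacement before distributing it.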